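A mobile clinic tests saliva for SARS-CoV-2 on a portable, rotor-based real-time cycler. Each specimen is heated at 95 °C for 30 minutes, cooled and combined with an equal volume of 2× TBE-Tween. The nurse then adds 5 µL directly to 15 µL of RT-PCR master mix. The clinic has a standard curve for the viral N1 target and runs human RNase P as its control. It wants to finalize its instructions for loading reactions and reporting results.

Stand each buffered tube upright for at least five minutes, then pipette only the upper liquid.

**1. Why not vortex just before loading, to get a representative sample?**

Vortexing lifts particulates that probably inhibit the reaction, whichever cycler runs it. Threshold cycle (Ct) values can rise enough to turn a positive negative. Finish mixing when the buffer goes in, and let disturbed tubes settle again.

**2. Does a normal RNase P result make a negative trustworthy?**

It does not rule out interference. Even after settling, some salivas lose the viral signal while RNase P amplifies normally. A separate aliquot spiked with inactivated virus tests this more directly. If that spike fails, or infection is still suspected, extract RNA or collect a swab.

**3. How can the clinic confirm that settling helps?**

Results differ between laboratories, so it should spike a few dozen individual negative salivas before heating, at about a million genome copies per mL. It should then run each mixed and settled, in replicate, and compare detection rates and Ct delays (observed minus expected).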